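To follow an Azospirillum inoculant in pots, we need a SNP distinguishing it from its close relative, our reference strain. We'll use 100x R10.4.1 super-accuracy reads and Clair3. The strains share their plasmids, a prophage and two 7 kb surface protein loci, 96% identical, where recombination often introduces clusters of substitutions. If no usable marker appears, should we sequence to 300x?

Consider where differences are likeliest: packed into sequences that mimic each other. Reads from such regions can align to the wrong member of the pair, muddying true alleles until the caller ignores them. More of the same reads would probably preserve those proportions. Your surface loci could therefore contain markers while the strains appear indistinguishable.

Go back to the reads first, because a normally covered, variant-dense repeat without calls may still differ from the reference. Search both loci for mixed bases well above single-copy noise. Try Medaka with the matching basecaller model. Support for it is slim, but most alternatives fail as Clair3 does. Then separate the copies using reads that continue well into unique flanks, or an assembly spanning them. Compare each consensus with the reference, and choose an allele absent from both of the relative's copies.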